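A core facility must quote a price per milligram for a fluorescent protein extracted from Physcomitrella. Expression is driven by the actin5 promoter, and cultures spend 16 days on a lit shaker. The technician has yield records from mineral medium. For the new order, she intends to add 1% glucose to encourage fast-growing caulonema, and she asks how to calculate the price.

Most people would first multiply the recorded content by a larger expected biomass.

**Why would that underprice the order?** Glucose at 1% can eliminate most of the product without improving growth.

**Doesn't more caulonema mean more protein?** No. Sugar and auxin both induce it, yet sugar can lower product while auxin can raise it.

**What should she do?** She should omit glucose, grow triplicates with and without 10 µM 1-naphthaleneacetic acid, and divide costs by the milligrams recovered on day 16. Evidence covers only one line, so she should verify yields before quoting.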